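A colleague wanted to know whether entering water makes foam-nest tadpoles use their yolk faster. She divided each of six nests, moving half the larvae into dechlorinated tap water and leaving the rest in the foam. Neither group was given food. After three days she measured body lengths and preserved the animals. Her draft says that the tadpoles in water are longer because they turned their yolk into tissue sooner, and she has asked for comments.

The usual approach is to withhold food and read size as a record of yolk use, but an unfed tadpole is not necessarily fasting. Water that looks clean can offer microbes, biofilm and debris. Within two days, larvae there can have full guts and be passing feces while their siblings in foam are still packed with yolk.

Before keeping her conclusion, she should photograph every preserved larva from both groups, belly up under a dissecting microscope, opening any that are opaque. She should score yolk, foreign gut contents and feces separately, with the nest group as her reference. Depleted yolk alone will not settle the matter, since rapid yolk use and feeding can happen together.

If foreign material is present, her single sampling day cannot show whether the size advantage came first. She should then report greater growth in water, naming yolk use and incidental feeding as possible causes. The evidence for such feeding is qualitative and comes from one species, and its contribution to growth is unknown. Repeating the work with earlier samples would let her check the order of events.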